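Glance at percentage strains for tendon treated with methylglyoxal, and you'd think its collagen stretches to a much longer spacing. But treatment shortens the spacing from which the percentage is calculated, so the fibrils may finish just where untreated ones do. Any number measured from a movable starting point can fool you this way. Now take a field problem.

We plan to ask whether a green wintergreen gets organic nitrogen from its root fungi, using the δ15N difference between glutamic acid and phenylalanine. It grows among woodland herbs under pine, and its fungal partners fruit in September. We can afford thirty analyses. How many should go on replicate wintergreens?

Before counting, notice that phenylalanine is our starting spacing. If the plant moves it, replication just sharpens a biased answer. In fungus-fed plants, the scant measurements put it 11–20‰ above the fungus, probably through deamination, with glutamic acid almost unchanged. Their difference then mimics autotrophy. For green plants the evidence is preliminary, so this is a suspicion to check.

Spend only about six analyses on wintergreen. Use six plots, two metres square, each supplying one young shoot, three autotrophs and one partner fungus. Compare each amino acid separately. If wintergreen follows the pattern, both should be clearly enriched over the neighbours, with phenylalanine the more enriched over the fungus.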